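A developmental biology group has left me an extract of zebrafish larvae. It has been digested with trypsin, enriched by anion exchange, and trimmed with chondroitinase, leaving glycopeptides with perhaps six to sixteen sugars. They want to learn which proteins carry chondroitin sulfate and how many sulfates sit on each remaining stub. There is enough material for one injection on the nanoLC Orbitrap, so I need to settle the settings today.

Fragile sulfates tempt me toward polarity switching, but that would waste cycle time on negative scans that sequence peptides poorly. Extensive loss happens during collisional fragmentation (HCD), whereas gentle nanospray appears to lose little. I will therefore stay positive, identify peptides by HCD, and count sulfates from the neutral MS1 mass M. The count is (M − peptide − 993.2809 − 379.1115k)/79.9568, with k disaccharides beyond the hexasaccharide.

Evidence for this comes from one setup, so I will overlay chromatograms one sulfate apart. If strong lighter peaks exactly track heavier ones, I will report minimum counts.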